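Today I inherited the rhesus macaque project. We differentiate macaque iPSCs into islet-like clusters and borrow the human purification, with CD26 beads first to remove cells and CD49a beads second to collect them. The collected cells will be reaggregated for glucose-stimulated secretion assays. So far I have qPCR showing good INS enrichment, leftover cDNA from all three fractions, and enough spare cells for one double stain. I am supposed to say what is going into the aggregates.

The INS result tells me that β cells were collected, but says little about their company. With human stem-cell islets, this sort can bring δ cells along instead of letting them flow through. Reports are inconsistent even there, and I cannot assume macaque cells match, so I have to look. It matters because somatostatin suppresses insulin release.

I would normally reach for insulin and NKX6.1, but δ cells would then be anonymous nuclei. My one stain will be insulin and somatostatin, using antibodies that recognize macaque, plus DAPI.

I will spread the cells thinly and tally about 500 as insulin-only, somatostatin-only, both or neither. Dividing by all nuclei gives me presumptive β, δ, polyhormonal and other fractions. I will also run SST and GCG alongside INS on the three cDNAs. If SST peaks in the CD49a+ fraction, that supports co-purification.

Should the δ share be substantial, I will describe the aggregates as β-enriched with δ cells and compare that share between batches before interpreting secretion.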